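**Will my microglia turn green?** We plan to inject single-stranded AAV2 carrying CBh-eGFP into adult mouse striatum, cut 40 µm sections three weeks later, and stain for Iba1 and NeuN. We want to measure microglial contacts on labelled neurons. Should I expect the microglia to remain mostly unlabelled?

**Best answer:** You are predicting from a cell type's reputation, which can mislead when the vector or surroundings differ from those that earned it. Microglia supposedly resist AAV, yet neonatal mouse cells cultured in serum can express a single-stranded AAV-DJ CBh vector within two days at 5 × 10^4 genomes per cell. Labs' results are mixed, so anyone using such cultures should pilot it.

That exception involves a particular capsid on cells in a dish, and you have neither. AAV2 in intact adult brain is the textbook case in which neurons are transduced and microglia rarely are. Expect green neurons among largely unlabelled microglia, and keep your three-week wait and staining as planned.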